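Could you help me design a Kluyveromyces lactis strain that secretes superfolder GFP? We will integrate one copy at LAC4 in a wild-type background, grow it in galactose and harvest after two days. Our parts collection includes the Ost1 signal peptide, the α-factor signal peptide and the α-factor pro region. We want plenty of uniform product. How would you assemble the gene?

With a kit like that, it is natural to join the best part for each step. But a part earns its reputation by solving a problem in a particular setting. Remove the problem another way, and you may be left with only its side effects.

For this GFP, the problem is getting into the endoplasmic reticulum (ER). The α-factor signal delivers it after translation, and the pro region mainly helps it get in. Ost1 delivers it during translation and needs no such help. Adding the pro region to Ost1 does hasten ER export, and that hybrid performs well in Pichia pastoris. In wild-type Saccharomyces cerevisiae, however, it can secrete less than Ost1 alone, with more lost to the vacuole through the receptor Vps10. I can't tell which yeast yours will resemble, so building only the hybrid could cost you product without your knowing.

Since results also differ among labs and proteins, make three versions: Ost1 alone, the hybrid and the complete α-factor leader. In the first, join Ost1 directly to mature GFP, keeping signal peptidase cleavage and leaving out the Kex2 site and spacer. Immunoblot medium and cells under your galactose conditions, and check the product's mass for leftover leader. Keep whichever gives the most correctly cleaved GFP.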